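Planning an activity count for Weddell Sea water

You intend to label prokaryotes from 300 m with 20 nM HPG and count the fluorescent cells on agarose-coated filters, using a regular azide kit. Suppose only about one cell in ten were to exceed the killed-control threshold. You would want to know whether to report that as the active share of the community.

Expect that figure to be too low. Regular azide detects roughly half as many active Southern Ocean cells as picolyl azide with copper protectant. Take spare, uncoated wedges, because embedding beforehand doubles background in aged seawater. Click them in the complete picolyl mixture (10 µM dye, 2:1 CuSO4/protectant, 2 mM copper) for 30 minutes at room temperature in the dark. Dry them face down on slides bearing 3% gelatine and remove the membrane, which cuts background about threefold in aged seawater. Reset the threshold with identically treated killed controls and report the new count.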